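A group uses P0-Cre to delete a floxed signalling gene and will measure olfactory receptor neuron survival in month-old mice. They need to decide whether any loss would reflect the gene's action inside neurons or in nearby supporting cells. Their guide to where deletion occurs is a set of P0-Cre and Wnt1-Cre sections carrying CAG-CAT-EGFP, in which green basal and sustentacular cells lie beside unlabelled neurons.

**Question 1. Could they attribute neuronal loss to the supporting cells?**

They could not yet, because that assumes the neurons retain the gene. CAG-CAT-EGFP can give this very pattern with both drivers, although some receptor neurons are labelled when P0-Cre is paired with ROSA26-lacZ. Drivers sharing a reporter share its omissions, and marked progenitors without marked offspring are a warning. The neurons could be mutant themselves.

**Question 2. How should they find out whether the neurons have a Cre history?**

Above all, they should put P0-Cre on ROSA26-lacZ, whose promoter and locus differ, and compare it with the existing line.

They should then activate each reporter with an early ubiquitous Cre and, at one month, compute labelled OMP-positive cells divided by all OMP-positive cells, repeating with markers for the other types. A ratio much below one makes absent signal uninformative. The reporter must also be shown to recombine when the driver acts, so any late Cre activity needs a stage-matched control.

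Both proteins should be detected by antibody, with tyramide amplification for β-galactosidase and identically treated Cre-negative tissue defining background. Because labelling is clustered, counts should cover widely separated fields and be kept separate by mouse, cell class and reporter.

If the lines disagree, genomic PCR on sorted GFP-negative neurons comes next. A recombined reporter means expression or detection failed, whereas an unrecombined one cannot exclude past Cre activity.

**Question 3. What would still be uncertain?**

Floxed loci recombine with different efficiencies, so they must test the signalling gene itself in sorted neurons. Calling those neurons crest-derived would additionally take a second driver on the validated reporter, a search for local Cre expression and preferably Cre-free tracing. Finally, the reporter discrepancy has no proven mechanism and is not seen consistently across laboratories, so they should verify it in their own stock.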